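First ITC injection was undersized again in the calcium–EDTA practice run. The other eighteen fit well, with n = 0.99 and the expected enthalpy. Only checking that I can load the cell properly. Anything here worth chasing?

No, a small first injection is normal. A little titrant diffuses from the tip during equilibration, and slack in the plunger drive can shorten the first delivery. Eighteen well-fitting injections with n = 0.99 and the expected enthalpy show that you are loading the cell properly.

Make the first injection a throwaway, about 0.4 µL for a 200 µL cell or 2 µL for a 1.4 mL cell, and exclude its heat from the fit. You're ready for real samples.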